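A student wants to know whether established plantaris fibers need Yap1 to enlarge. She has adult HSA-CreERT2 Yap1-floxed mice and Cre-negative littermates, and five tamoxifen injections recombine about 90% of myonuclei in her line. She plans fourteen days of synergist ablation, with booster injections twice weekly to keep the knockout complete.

**1. What should she change, and why?**

She should inject on days −18 to −14 and give nothing from surgery onward. The driver is reliably confined to fibers only while satellite cells are quiescent. Their differentiating descendants activate its promoter, so boosters may remove Yap1 from them, probably ahead of fusion. Defective fusion alone could erase more than half the growth and imitate a fiber defect.

**2. How should she handle the intact alleles that fusion delivers?**

She should measure them. After confirming deletion in unoperated muscle, she localizes Yap1 transcripts by in situ hybridization and calculates the unrecombined fraction as 1 − efficiency × (sham nuclei per fiber/overloaded nuclei per fiber). If nuclei rose by a quarter, this would be 1 − 0.9/1.25, or 28%. Normal growth in fiber area alongside substantial re-expression would be inconclusive.

**3. Is progenitor deletion certain?**

No. The evidence is limited, and findings differ among laboratories. She should test sorted myogenic cells, including differentiating ones, on days 3–7 and lengthen the washout if she finds tamoxifen-dependent recombination.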